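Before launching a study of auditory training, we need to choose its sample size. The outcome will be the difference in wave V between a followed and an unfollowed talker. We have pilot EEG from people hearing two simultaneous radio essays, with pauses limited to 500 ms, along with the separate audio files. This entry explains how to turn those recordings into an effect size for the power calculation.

1. Use only passages heard both attended and ignored, since differences between passages survive narrator balancing.
2. Zero the EEG wherever either talker is silent for over 490 ms, preserving timing, and deconvolve both responses from it. Otherwise, attention-dependent cortical responses to pauses smear under wave V, and you may power the study for an artifact.
3. Check that baselines agree at long negative lags, because evidence on this correction is limited.
4. Only then calculate the effect size, allowing that it may be near zero.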